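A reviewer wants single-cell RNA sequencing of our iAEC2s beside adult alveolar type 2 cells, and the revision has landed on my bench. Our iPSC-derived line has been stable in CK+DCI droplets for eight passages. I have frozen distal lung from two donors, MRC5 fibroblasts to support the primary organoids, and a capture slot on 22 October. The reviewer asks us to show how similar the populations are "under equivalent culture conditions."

I'll make medium, confluence and capture day equivalent, but keep MRC5 away from the iAEC2s. Within a week, those feeders can suppress SFTPC and shift some cells toward a KRT17-positive transitional identity, which would undersell our line.

Counting backward, primary cells go in with fibroblasts on 1 October. The faster iAEC2s go into feeder-free droplets on 15 October. That allows 21 and seven days, working estimates I'll check in a growth pilot. Our response will explain this choice and acknowledge that feeders and time in culture could contribute to any remaining differences.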